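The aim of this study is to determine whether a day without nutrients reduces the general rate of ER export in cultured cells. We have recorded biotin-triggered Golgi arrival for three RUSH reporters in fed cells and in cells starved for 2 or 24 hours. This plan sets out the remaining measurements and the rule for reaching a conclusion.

The three reporters will count as one line of evidence, since starvation could slow their shared release step. At each duration, we will also measure Golgi arrival half-times for a cargo freed from mutant FKBP aggregates by synthetic ligand. As a trigger-free proxy, we will measure initial brightening slopes of new peripheral puncta containing endogenously tagged ERGIC-53.

Each assay will receive its own starved-to-fed ratio and confidence interval. We will conclude that export is generally slower only at durations where all three approaches show slowing. A delay confined to RUSH will be reported as specific to those cargoes or that assay.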